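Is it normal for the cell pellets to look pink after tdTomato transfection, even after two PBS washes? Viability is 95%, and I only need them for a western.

Yes, pink pellets are normal and mean that tdTomato is expressing well. The protein is colored enough to see by eye, and it is inside the cells, so PBS won't wash it away. With 95% viability, go ahead and lyse as usual. The lysate may be pink too.

For the western, expect tdTomato at about 54 kDa, plus the size of any fusion partner. If you probe with anti-RFP, you may also see smaller bands, because boiling can cleave red fluorescent proteins at the chromophore. Heating at 70 °C for 10 minutes can reduce that.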